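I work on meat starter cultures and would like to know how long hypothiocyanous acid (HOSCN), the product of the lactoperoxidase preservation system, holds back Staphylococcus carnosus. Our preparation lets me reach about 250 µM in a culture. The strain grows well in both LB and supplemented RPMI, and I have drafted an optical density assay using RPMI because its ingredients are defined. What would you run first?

Run your highest dose in both media before committing to either. A low-thiol medium looks likely to give stronger inhibition, but Staphylococcus aureus COL behaves the opposite way. Doses that pause it for an hour or two in LB barely affect it in RPMI. That ranking is unexplained and may not apply to your species, but it means ingredients alone cannot choose your medium.

Make one fresh batch, filter off the enzyme, and measure bleaching of 2-nitro-5-thiobenzoate. With a 1 cm path, ΔA412 × dilution factor / (2 × 14,150) gives the molarity. Split three independent cultures per medium at OD540 0.5, add 250 µM HOSCN or an equal volume of buffer, and track growth for at least four hours.

If only one medium shows a delay, titrate there at 0, 95, 135, 175, and 250 µM. If both do, either is usable. If neither does, recheck the stock before calling the strain tolerant. Compare colony counts before and after exposure to detect killing, and report each delay together with its medium.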